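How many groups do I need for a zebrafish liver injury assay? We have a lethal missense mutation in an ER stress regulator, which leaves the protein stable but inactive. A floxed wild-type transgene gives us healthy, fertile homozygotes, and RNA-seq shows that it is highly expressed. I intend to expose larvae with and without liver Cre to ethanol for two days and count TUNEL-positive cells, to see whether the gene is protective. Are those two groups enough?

You need four, because both of yours may be short of function. Cross to obtain homozygous and heterozygous siblings, all transgenic, each with or without Cre. Compare everything with the Cre-negative heterozygotes, which have a native working allele.

Fertility shows only that the transgene meets everyday demand. High read counts can conceal a small amount of working protein outnumbered by the mutant version, and under stress such a rescue may just postpone death. Your two-group comparison would then underestimate protection.

Check liver protein against nontransgenic fish. Subtract one from the fold change and divide by the fold change to estimate the working fraction, assuming steady mutant levels. Be wary below half, although no protective cutoff is known.

Then try the complete two-day exposure on each genotype, watching closely and euthanizing failing larvae. Fix samples before the most vulnerable group worsens, or test less ethanol. Keep rescued homozygotes separate unless target gene induction, TUNEL, and survival all resemble the heterozygotes'. This advice rests on slim mouse evidence, so that check matters.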